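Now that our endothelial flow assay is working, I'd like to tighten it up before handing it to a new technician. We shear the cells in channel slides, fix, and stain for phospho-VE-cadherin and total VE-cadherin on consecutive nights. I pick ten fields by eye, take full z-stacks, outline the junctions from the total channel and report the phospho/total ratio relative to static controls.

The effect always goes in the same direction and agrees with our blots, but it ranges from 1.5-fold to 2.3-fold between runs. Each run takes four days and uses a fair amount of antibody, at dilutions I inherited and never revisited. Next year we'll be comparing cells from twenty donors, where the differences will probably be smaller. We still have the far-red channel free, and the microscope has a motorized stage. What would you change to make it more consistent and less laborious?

I'd first automate field selection and add an independent junction marker, since choosing fields by eye is a likely source of variation and the hardest step to hand over. Put PECAM-1 in far-red, ideally directly conjugated, and use it for autofocus and a scripted junction mask. VE-cadherin redistributes under shear, so a mask drawn from it moves with your treatment. PECAM-1 can shift too, so check the overlays in both conditions. Have the stage visit about 20 preset positions along the channel center, away from the inlet and outlet, with written rules for rejecting fields. Check on your existing stacks whether three to five planes give the same answer.

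Next, shorten the staining. Titrate each antibody over about four twofold dilutions on sheared and static cells, and take the most dilute that preserves signal over background and the fold change. If the primaries come from different species, try them together overnight, which saves a day. Compare against sequential and single stains once, as the antibodies may compete. If they do, use a total antibody against the extracellular domain or keep phospho first.

Your 1.5 to 2.3-fold spread isn't unusual, but it could hide donor differences. Standardize passage, days at confluence, serum lot and the interval between stopping flow and fixing, because phosphorylation changes within minutes. Give static controls the same medium changes. Also look at the sheared and static ratios separately in your old runs, since a dim, variable static value can swing the fold change by itself. If so, consistent background subtraction will matter most.

For the donors, reserve single antibody lots and freeze a large bank of reference cells to include in every run. Aim for three independent runs per donor, randomize donors across runs, and analyze log ratios with run as a blocking factor. Before starting, have the technician run the reference cells three times with the final protocol. That doubles as training and tells you how small a difference you can detect.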